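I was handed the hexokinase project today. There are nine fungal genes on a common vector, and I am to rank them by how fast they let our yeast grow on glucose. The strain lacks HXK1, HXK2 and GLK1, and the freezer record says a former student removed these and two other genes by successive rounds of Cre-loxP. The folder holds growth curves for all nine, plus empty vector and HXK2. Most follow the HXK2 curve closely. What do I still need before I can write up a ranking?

I need the wild-type parent. Those Cre rounds could have left damage that caps growth, and HXK2 would hit that cap too, so matching it proves little. I'll grow the parent, empty-vector host and HXK2 rescue in the same glucose medium, fit exponential slopes of ln(OD) against time, and divide the rescue's rate by the parent's. If it falls far short, allowing for plasmid burden, I'll retest all nine in a healthy parent with just the three kinases deleted by Cas9, controls first. Since editing is routine here, I'll start building now.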